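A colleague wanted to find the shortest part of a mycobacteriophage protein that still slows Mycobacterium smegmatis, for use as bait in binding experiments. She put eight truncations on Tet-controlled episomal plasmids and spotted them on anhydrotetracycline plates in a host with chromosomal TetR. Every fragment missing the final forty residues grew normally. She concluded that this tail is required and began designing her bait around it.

The boundary is premature. Induction can leave TetR partly repressing, even at higher doses, so active fragments may stay too scarce to inhibit growth. Before choosing bait, she should transform every truncation into TetR-free cells and divide its colonies per microgram by empty vector's. A reproducible ratio below roughly 0.01, with normal yields from the same DNA in uninduced TetR cells, identifies an inhibitory fragment. If a tailless fragment qualifies, the tail is dispensable for inhibition. If none does, she should check their sequences and protein levels before calling it required.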